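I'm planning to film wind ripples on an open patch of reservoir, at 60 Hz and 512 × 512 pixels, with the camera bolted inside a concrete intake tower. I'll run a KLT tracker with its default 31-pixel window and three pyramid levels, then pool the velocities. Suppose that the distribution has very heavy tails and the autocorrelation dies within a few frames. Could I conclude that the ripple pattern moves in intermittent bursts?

Camera shake is the usual objection, but a sheltered mount on concrete makes it unlikely. My concern is that nothing in your view has a lasting identity. Where many similar shapes keep deforming, a matcher that sees only a small area probably swaps one for another, especially when allowed to search far afield.

Here the shapes are ripples, and the three pyramid levels supply the long reach. Default settings can give large false jumps on water, which raise variance and kurtosis and weaken temporal correlation. Both of your supposed findings could therefore arise with no bursts at all.

Before interpreting them, retrack with a far wider window, about 129 × 129 pixels, and a single level. Resist going smaller for the sake of locality. Allow about 8 pixels of forward-backward error, because trying to remove the jumps with a strict cutoff can cost you most of your trajectories. These are starting values from a few movies, so replay the largest remaining steps and see whether the pattern really moves with the marker. Claim bursts of image motion only where it does.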